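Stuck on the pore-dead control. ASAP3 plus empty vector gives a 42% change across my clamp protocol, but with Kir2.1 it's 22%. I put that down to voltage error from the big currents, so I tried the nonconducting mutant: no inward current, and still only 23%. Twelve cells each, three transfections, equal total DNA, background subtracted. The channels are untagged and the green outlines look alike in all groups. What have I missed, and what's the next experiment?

My best bet is that Kir2.1 is altering ASAP3 itself, probably by packing against its voltage-sensing domain. This needs no conduction and leaves the outlines normal. Your mutant argues strongly against voltage error.

Next, hold ASAP3 DNA constant and compare empty vector, pore-dead Kir2.1 at full and one-fifth dose, Kir2.2, and an unrelated membrane protein such as CD4. Record full fluorescence-voltage curves, roughly -160 to +80 mV, and take confocal images with a far-red surface stain.

1. Direct interference predicts a smaller response and a positive midpoint shift, both easing at the lower dose, with little effect from Kir2.2 or CD4.
2. Intracellular retention predicts a smaller response with the same midpoint, and more green away from the surface stain. Empty vector matches DNA but not trafficking load, and peripheral ER can pass for a surface outline. If CD4 does it too, the cause is general load. Reduce channel DNA or use a weaker promoter.
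3. Extra green fluorescence also scales the curve down. Untagged channels can still have IRES-GFP in the backbone, so check the maps and image channel-only cells before patching. Change backbone if they glow.

Normalising and overlaying your existing step responses may already reveal a shift. If it is interference and you only need hyperpolarisation, try Kir2.2, titrated against resting potential. If you need Kir2.1, try the largely resistant sensor rEstus2s-A79W, or put A79W into ASAP3 and recheck its curve and kinetics. Otherwise, use a stable, low-expressing Kir2.1 line and recalibrate with the channel present, with the pore-dead mutant as your matched control.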